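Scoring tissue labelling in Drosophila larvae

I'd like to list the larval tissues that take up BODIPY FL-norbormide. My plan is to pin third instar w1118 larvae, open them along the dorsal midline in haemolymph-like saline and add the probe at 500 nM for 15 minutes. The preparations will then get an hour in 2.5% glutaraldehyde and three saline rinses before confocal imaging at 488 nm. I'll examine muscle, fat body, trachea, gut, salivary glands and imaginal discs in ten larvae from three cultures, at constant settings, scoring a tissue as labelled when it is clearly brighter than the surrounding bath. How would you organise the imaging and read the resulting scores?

My score depends on any light above the bath level coming from the probe, so I need to ask what else will glow at 488 nm. Native autofluorescence comes to mind first. Gut contents, fat body and tracheal cuticle all have some, and saline has almost none, so beating the bath is an easy test to pass. In living tissue, though, this background is usually modest beside a well-concentrated BODIPY dye, and it would mainly confuse weakly labelled structures.

The fixation worries me much more. Glutaraldehyde reacts with protein amines to form conjugated products that fluoresce broadly, including strongly in the green under 488 nm excitation. An hour at 2.5% is a heavy treatment, and the products are covalently attached, so saline rinses won't remove them. Every tissue on my list contains ample protein and should outshine the bath without any probe. Meanwhile, the lipophilic probe isn't designed to be fixed and may redistribute or partly wash out. Constant settings and ten larvae would simply reproduce the artefact.

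I therefore expect all six tissues to score as labelled in essentially every larva, and I couldn't read those scores as uptake. I would drop the glutaraldehyde and image live, after the 15 minute incubation and a brief, consistently timed rinse. Alongside, I would image vehicle-only larvae from each culture, matching tissue, depth and settings, and call a tissue labelled only when it clearly exceeds the same tissue in those controls. I would score gut wall separately from its contents. If fixation is unavoidable, I would try brief 4% formaldehyde, with identically fixed probe-free controls, and check that it preserves the live pattern.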